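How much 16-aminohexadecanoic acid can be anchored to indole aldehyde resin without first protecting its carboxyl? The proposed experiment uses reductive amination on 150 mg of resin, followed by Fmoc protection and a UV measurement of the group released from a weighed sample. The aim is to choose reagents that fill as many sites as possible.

Put 5 g of 3 Å molecular sieves into the imine-forming step. To see where this fits, work backward from the result, which is moles of Fmoc divided by dry sample mass.

The numerator depends on how much imine was available for reduction. Condensation releases water, so drying favors it. Trimethyl orthoformate appears the natural agent for an acidic mixture, but sieves outperform it about three to one, an observed advantage that remains unexplained.

Condensation also needs dissolved amine, and dichloromethane or THF supplies little. Hence dissolve 2.43 mmol, a twentyfold excess, entirely in 7.5 mL of glacial acetic acid. Add it to the resin and sieves in 5 mL of anhydrous methanol for 18 hours of horizontal shaking at 37 °C.

The linkage must then become permanent. Decant, reclaim trapped resin using the supernatant, and stir with 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at room temperature. Vent hydrogen and any HCN inside a hood, and segregate liquids as cyanide waste.

Finally, sieve dust would inflate the denominator, so remove it all with methanol before protecting and weighing.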